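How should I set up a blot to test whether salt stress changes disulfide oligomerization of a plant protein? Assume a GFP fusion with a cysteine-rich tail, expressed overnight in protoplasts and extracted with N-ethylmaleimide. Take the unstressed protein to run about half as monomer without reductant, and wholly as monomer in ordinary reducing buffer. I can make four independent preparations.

**Best answer:** Many possible bonds per subunit raise the question of a saturated readout, which stays put while the underlying process changes. That is how a crippled bacterial kinase can still give full reporter output. Cysteine-rich proteins can similarly run as pure oligomer in every sample, probably because one bond is sufficient, and then need partial reduction to reveal differences.

That requires the monomer pool to be exhausted, however, and half of yours remains. The fraction can move either way.

Use the ordinary non-reduced and reduced pairing. Load stressed and unstressed samples side by side, transfer the whole gel, and compare non-reduced oligomer fractions across your four preparations.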